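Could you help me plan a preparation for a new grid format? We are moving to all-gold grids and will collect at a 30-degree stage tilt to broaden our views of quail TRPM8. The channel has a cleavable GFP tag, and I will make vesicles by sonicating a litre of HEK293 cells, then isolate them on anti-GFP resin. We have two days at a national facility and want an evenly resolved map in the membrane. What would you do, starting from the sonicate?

Above all, put a size exclusion run between the resin and the grids. Avian TRPM8 vesicles from HEK293 cells give poor signal-to-noise after affinity capture alone, and the column greatly improves both contrast and distribution. You are making the same specimen, so expect to need it on gold as well. Tilting also lengthens the beam's path through the ice, leaving you less contrast to spare.

Keep the sample cold throughout.

1. Clarify and filter the sonicate, pass it over Q-Sepharose and save the flowthrough.
2. Bind the vesicles to anti-GFP resin with 0.5 mM fluorinated fos-choline 8. Wash, then release them with protease.
3. Reduce the eluate to 0.5 ml using a 100 kDa regenerated-cellulose centrifugal filter.
4. Centrifuge at 4 °C for 2 minutes at 10,000g.
5. Load the supernatant on a Superose 6 Increase 10/300 already equilibrated in your elution buffer.
6. Combine the void fractions, normally at 8.5–9 ml. You may be used to discarding these as aggregates, but here they contain your vesicles.
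7. Take the pool down to about 30 µl in a 0.5 ml, 100 kDa filter. Leave it on ice and start plunging immediately.

I cannot give you a proven mechanism. Removal of stray protein and fragments is one candidate, and thinner, more even ice is another. The recipe serves in both cases.

If you would like to know whether your new grids let you omit the column, test that before the facility visit. Divide a single spun eluate in half and run only one half. Bring both to the same final volume, freeze two or more grids of each under identical conditions, and assess contrast, distribution and two-dimensional classes at matched defocus.

If neither looks good, adjust expression, vesicle size, concentration and ice thickness. If the column-free material is reliably good, you can omit the column while retaining the spin and final concentration. Short of that, ship grids made from the void peak.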